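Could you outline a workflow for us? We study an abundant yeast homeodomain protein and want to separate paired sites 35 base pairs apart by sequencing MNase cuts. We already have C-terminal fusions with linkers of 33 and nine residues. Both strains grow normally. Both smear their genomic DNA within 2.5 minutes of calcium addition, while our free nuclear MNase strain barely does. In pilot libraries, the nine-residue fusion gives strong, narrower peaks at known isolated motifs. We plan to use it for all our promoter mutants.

Use the nine-residue fusion as planned. A short linker is a gamble when nobody knows whether the nuclease can reach DNA from the tagged end, or whether a flexible tail will cancel any gain. Your side-by-side gel and pilot libraries show that it reaches and that its cuts are tighter, so no redesign is needed.

1. Derive the promoter mutants from the verified short-linker strain. For each pair of sites, mutate the first motif alone and the second alone, and keep the unmodified promoter as the reference.

2. Permeabilise the cells, add calcium and stop aliquots at intervals from 10 to 60 seconds. Process the free MNase strain identically. Choose the time with the best signal over background at known sites, probably 30 to 40 seconds for an abundant protein. The minutes-long digestion used for your gel would raise background and bring in weak motifs.

3. Sequence the libraries, map the fragments and count fragment ends at every base. Use a reference carrying the appropriate mutation for each strain.

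4. Multiply each count by genome size divided by the number of mapped fragments in that library. Do the same for free MNase, and subtract its value from the fusion's value base by base.

5. Select strong motifs with no close neighbours, align them in the same orientation and average the corrected signal. This gives the signature of one bound site. It may have cuts on one flank or both, so the number of peaks need not equal the number of sites.

6. Place that signature over each motif in a pair, respecting orientation, and see whether one copy or two better accounts for the observed cuts.

7. Check the assignment against the mutants. Destroying an occupied motif should remove the cuts attributed to it. If its neighbour's cuts also weaken, consider cooperative binding.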